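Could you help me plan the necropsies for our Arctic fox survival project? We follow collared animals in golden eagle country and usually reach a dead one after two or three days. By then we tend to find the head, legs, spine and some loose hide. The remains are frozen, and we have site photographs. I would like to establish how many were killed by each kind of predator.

Your foxes have lost most of their flesh but kept their heads. Feeding can erase the killing wounds, so relying on hemorrhage will tend to undercount eagles. A fox that bit its attacker, however, may still hold feathers.

Before skinning, note whether the jaws are closed, then search the teeth, cheeks, tongue and throat. On future recoveries, do this before moving the head. Photograph feathers in place, lift them with clean forceps and store them dry, separately from site feathers. Get them identified, since foxes eat birds and corvids shed feathers.

Next, swab wound margins for DNA and skin the forequarters, checking beneath the hide of the nape and shoulders. An intact skull does not exclude an eagle. Feeding eagles can also sever ribs, so seek tooth marks before blaming mammals.

Score hemorrhagic talon wounds as eagle kills, hemorrhagic canine wounds as mammal kills, and feeding damage alone as undetermined. Eagle feathers in the mouth, with no other killer indicated, mean a probable eagle kill. Error rates are unknown, so check your photographs and report totals with and without probable cases.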